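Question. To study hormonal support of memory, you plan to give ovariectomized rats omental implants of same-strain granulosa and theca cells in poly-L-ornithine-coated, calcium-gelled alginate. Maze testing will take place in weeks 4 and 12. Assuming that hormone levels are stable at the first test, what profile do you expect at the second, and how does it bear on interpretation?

Model answer. Projecting an early plateau forward assumes that the delivery material doesn't age. If it does, the dose may drift even though the cells live. Here a changing gel could reduce hormone exposure, so poorer maze scores might be misread as the brain losing its responsiveness.

The particular pattern is known only from observation. Estradiol may decline from day 40-60, remaining above untreated levels, with progesterone unchanged and FSH and LH still suppressed. Capsules can be intact and their cells viable. Labs disagree, however, and uncoated subcutaneous beads can maintain output.

I would check estradiol weekly to day 90, including in empty-capsule controls, and interpret behaviour against measured levels. An isolated fall would point first to the gel, possibly its calcification, because limited evidence indicates that strontium crosslinking prevents both. Rising progesterone would instead prompt tests for luteinization.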